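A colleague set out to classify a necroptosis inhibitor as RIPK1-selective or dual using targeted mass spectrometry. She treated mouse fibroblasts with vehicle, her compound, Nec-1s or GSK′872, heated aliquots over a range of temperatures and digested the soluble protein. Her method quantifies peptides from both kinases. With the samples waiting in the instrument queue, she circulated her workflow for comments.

The customary analysis calls each shifted kinase a target and each unshifted kinase a nontarget, but that rule fails for RIPK3. GSK′872 binds the purified kinase domain without detectably stabilizing the endogenous protein, even at 20 µM. She should expect that arm to track vehicle, leaving her unable to interpret a negative. Mass spectrometry measures the same soluble pool as a blot, so it cannot be relied on to fix this.

I recommend that she base the RIPK3 decision on the following work.

1. Obtain recombinant mouse RIPK3 kinase domain, and prepare 25 µl reactions containing SYPRO Orange and about 6–12 µg protein. Include vehicle, 30 µM GSK′872 and threefold dilutions of the inhibitor from 30 µM.

2. Ramp from 25 to 80 °C at 1 °C per minute. Discard the points after each fluorescence peak and fit a Boltzmann sigmoid to obtain the melting temperature, Tm.

3. Subtract the vehicle Tm and fit ΔTm = ΔTmax × C/(K + C) against concentration C. Report K as an apparent affinity, since it can be over ten times the enzymatic IC50.

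4. Confirm by ATP-site competition or ADP detection. For the latter, incubate 10 nM RIPK3 with 10 µM ATP for four hours, setting full inhibition with 1 µM GSK′872.

5. Conclude that the inhibitor binds if it stabilizes and inhibits. Conclude that it probably spares the domain only if it does neither while GSK′872 does both.

Her queued samples remain useful for RIPK1, provided Nec-1s shifts it. Suitable conditions are one hour at 20 µM, followed by three minutes at 44–52 °C. She can also inspect RIPK3 around 49–57 °C. The missing shift rests on limited western blot evidence, so a small, repeatable change in her data would deserve attention. Its absence should play no part in the classification.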